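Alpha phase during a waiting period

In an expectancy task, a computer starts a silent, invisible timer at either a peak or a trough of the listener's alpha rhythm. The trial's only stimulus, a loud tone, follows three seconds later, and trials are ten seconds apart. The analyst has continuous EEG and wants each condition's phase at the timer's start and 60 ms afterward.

When a sound starts at the trigger, zero-phase filtering can make correctly targeted, opposite conditions look nearly aligned 60 ms later, probably by spreading evoked activity backward. That spread covers roughly 200 ms. This tone arrives three seconds later, well out of reach, so the standard analysis applies.

Filter the continuous record forward and backward between 0.75 and 1.25 times the listener's alpha frequency. Take Hilbert angles at both times, and report the angle of the mean of exp(i × phase) for each condition.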